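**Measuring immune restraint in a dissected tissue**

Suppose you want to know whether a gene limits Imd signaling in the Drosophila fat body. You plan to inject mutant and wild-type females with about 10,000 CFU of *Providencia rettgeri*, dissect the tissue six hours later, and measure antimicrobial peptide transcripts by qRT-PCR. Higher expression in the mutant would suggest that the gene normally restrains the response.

Measure *Attacin D* (*AttD*) along with *DiptA* and *DiptB*. In female flies at this dose and time, losing the Imd regulator Pirk or Pickle raises *AttD* but neither Diptericin, so Diptericins alone could miss your gene. Results differ between labs, and dissected tissue needs its own check, so include a *pirk* mutant. Add unchallenged samples of each genotype, and express everything relative to infected wild type. Judge your mutant by the transcripts that rise above that level in *pirk* tissue. If none does, change the time, dose or transcript before accepting a negative result.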